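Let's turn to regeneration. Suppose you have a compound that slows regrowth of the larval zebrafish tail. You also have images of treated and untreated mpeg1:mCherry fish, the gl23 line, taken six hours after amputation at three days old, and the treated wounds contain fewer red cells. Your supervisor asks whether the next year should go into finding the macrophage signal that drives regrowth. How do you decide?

First find out which cells went missing. In gl23, some neutrophils are red too. Imagine a wound with thirty macrophages and ten red neutrophils. Keep those neutrophils away and your count drops by a quarter, although every macrophage still arrives. You could spend that year on the wrong cell.

So repeat the treatment in fish that also carry mpx:GFP, the i114 line. Image both colors through the tail, set thresholds and check bleed-through on single-color siblings, and use the same wound region throughout. Now step through the slices. If a cell is only red, or merely holds green inclusions, it is a macrophage. If it is green, or evenly filled with both colors, it is a neutrophil. Take care that two stacked cells don't pass for one.

Work out the double-positive share of labeled cells in each arm, because it depends on lines and injury, and the evidence on its size is slim. If red-only cells decline, confirm that with a csf1r reporter, ignoring pigment cells. If only the green and double-positive cells decline, look at neutrophils first.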